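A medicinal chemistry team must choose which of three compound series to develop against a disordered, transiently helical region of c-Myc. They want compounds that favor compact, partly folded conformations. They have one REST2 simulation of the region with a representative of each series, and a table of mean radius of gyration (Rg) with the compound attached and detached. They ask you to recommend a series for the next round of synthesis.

Question 1. Can you rank the series by the gaps in the table?

No. Detached frames can be about 1 Å more expanded than the protein simulated alone, despite apparent convergence. A gap may be entirely this offset, which can vary between compounds, so the ranking could misdirect synthesis.

Question 2. What comparison should replace it?

Run the protein alone (apo), matching force field, box, temperature ladder and length. In each unscaled replica, select frames with protein–ligand heavy atoms within about 6 Å. Calculate Rg(bound) − Rg(apo), combining blocking errors in quadrature. How often the offset occurs is poorly known, so also check each detached set against apo.

Question 3. Should a series be dropped if mean Rg does not change?

Not on that basis, because compact helical states may still gain population. Map Rg against Sα, a smooth count of helical six-residue windows. Count frames in the compact basin with Sα beyond the main apo minimum. Favor a series whose gain over apo exceeds error and survives changes to both thresholds, treating the choice as a prediction to test experimentally.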